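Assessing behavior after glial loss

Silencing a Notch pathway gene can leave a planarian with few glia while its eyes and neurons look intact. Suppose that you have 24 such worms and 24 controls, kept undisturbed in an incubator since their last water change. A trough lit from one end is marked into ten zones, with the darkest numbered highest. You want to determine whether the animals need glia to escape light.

Measure phototaxis both before and after sustained overstimulation. Rested worms lacking glia can perform almost normally, yet be delayed or fail after a challenge that controls tolerate. A rested assay can therefore understate the defect, and a brief vibration cannot be assumed to expose it.

Exclude room light, release the worms at the center, and record their zones each minute for five minutes. Next, shake both groups in matched dishes of planarian water at 50 to 100 rpm for 20 minutes, with an LED lamp 25 to 30 centimeters overhead. Check that the water does not warm. Repeat the assay immediately, without dark acclimation, and retain animals that never reach the dark end.

Calculate (knockdown after − knockdown before) − (control after − control before), allowing for repeated measurements and batches. A negative value indicates a deficit revealed by stimulation.

Evidence for this approach is limited, so first confirm that spare controls tolerate your settings. Because Notch also acts in other tissues, a deficit does not prove that glia are responsible.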